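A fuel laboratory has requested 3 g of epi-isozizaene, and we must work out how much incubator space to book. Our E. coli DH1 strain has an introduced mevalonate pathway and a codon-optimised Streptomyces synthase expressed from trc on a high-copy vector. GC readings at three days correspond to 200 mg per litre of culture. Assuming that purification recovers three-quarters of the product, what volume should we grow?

Dividing 3 g by the recoverable 0.15 g/L gives 20 litres, but treats an improvable titre as fixed. Product forms at roughly active synthase concentration times turnover rate. Even high-copy trc can supply too little enzyme, leaving farnesyl diphosphate to accumulate and inhibit mevalonate kinase. More synthase should therefore raise output. Express it from T7 in DH1(DE3), keeping the upstream genes moderate under lacUV5 on p15A. A tripling would mean about seven litres, but some enzymes barely respond. Measure against trc in the same host, then book volume = mass / (titre × recovery).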